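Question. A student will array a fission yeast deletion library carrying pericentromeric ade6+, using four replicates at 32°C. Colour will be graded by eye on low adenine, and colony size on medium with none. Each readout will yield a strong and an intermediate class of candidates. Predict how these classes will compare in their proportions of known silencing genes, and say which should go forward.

Model answer. Two readouts of one reporter need not be interchangeable, because each has its own additional influences. If small unrelated effects are common in one readout, they will dilute its intermediate class while leaving the extreme class fairly clean.

Pigmentation is probably the more easily disturbed trait here, although that explanation remains untested. Treating pink as equivalent to partial desilencing would give a long list with a poor return.

Which readout wins, and by how much, is a matter of observation, and the support is modest. Expect roughly three quarters of either strong class to be known silencing genes. Among intermediates, expect about four in ten for growth but one in ten for colour. These proportions are only a proxy for accuracy, so some pinks may still be real.

The student should grade adenine-free growth at about five days as strong, intermediate, slightly above wild type or wild type, timing the reading so that a mild control such as sir2Δ stands out. Everything in the first two grades should go forward. Colour may be noted in support, but should neither exclude a grower nor earn a strain a place.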